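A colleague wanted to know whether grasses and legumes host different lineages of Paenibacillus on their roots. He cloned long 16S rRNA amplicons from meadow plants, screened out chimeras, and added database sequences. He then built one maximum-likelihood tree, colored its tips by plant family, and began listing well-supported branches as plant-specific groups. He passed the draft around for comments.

The list is premature, because Paenibacillus can carry differing 16S copies within one genome. His branches might separate gene copies, and neither chimera screening nor strong bootstraps would expose that.

He should first add individual copies from complete genomes to his tree. If each genome's copies stay together, no filtering is needed. If they scatter, he should find blocks that distinguish them consistently across strains and use those to classify all his clones and database entries. After setting uncertain cases aside, he should realign each well-represented type separately and count what each plant family loses. In Endozoicomonas, keeping the dominant type can cost about a third of sequences, although that fraction may not transfer to root bacteria.

His reliance on one tree also needs attention. Even within a type, methods can dispute most splits. He should add parsimony and Bayesian analyses and rebuild his list from the strict consensus of all three, preferring clades found in several plants and meadows. Those would support associations with broad plant groups, while finer claims may need genomes.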